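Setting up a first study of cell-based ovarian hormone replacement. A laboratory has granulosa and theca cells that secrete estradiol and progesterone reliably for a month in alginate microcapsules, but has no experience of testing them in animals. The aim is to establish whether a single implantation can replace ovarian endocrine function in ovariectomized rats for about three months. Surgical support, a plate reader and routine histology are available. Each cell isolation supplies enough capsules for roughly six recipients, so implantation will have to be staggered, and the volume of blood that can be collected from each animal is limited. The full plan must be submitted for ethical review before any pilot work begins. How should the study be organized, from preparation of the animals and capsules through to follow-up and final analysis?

I would run a small pilot followed by a randomized block study, with each cell isolation forming one block that has its own controls. Submit both stages together, including progression criteria, humane endpoints, donor numbers and a fallback implant site.

1. Use an inbred strain such as Fischer 344 to limit rejection, with recipients about three months old on a low-phytoestrogen diet. Confirm cycling, ovariectomize, and wait two to three weeks. Persistently leukocytic smears help exclude ovarian remnants, which mimic graft success.
2. Set release criteria for every batch, such as viability above 80%, intact capsules and a minimum 24-hour estradiol output. Keep some capsules in culture to help distinguish a poor batch from failure in the animal.
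3. Pilot two doses in three rats each for four weeks. An omental pouch offers good blood supply and easy retrieval, while intraperitoneal delivery is a simpler fallback with poorer recovery. Proceed if smears and uterine weights show estrogen exposure and retrieved cells are viable.
4. Compare cell capsules, empty capsules and sham-operated intact rats, adding an estradiol-treated group if comparison with standard therapy matters. Plan on eight to twelve per group, confirmed by power calculation. Four isolations, each supplying three main-study recipients and one or two for four-week histology, would work well. Randomize within blocks and blind the assessments.
5. Estradiol from coated, calcium-gelled capsules may fall from about day 40 to 60 onward, possibly through calcification, and gelling with strontium may prevent this. Some calcium implants stay steady, so consider comparing both within each block, with extra isolations and matching empty capsules. Check strontium capsules against your release criteria first.
6. Weigh weekly and smear daily for ten days each month. Sustained cornification shows estrogen activity, and regular cycles should not be expected.
7. Collect about 0.5 mL of blood at baseline and weeks 2, 4, 8 and 12, at a consistent time. Prioritize estradiol, progesterone and FSH. Within your blood limits, add smaller estradiol-only bleeds in the intervening weeks, since progesterone and FSH can stay steady while it falls. Validate the estradiol ELISA on intact and ovariectomized serum, and run each animal's samples together on one lot.
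8. At thirteen weeks, collect terminal blood, uterus, femurs and grafts. Examine cell survival, fibrosis and endometrial hyperplasia, and check for remnants. Stain early and late grafts with von Kossa for mineral.
9. Make uterine weight the primary outcome, analyzed by treatment and block, and judge durability from the estradiol trend. Use a mixed model for serial hormones, with the rat as the experimental unit, and report failed grafts rather than excluding them.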